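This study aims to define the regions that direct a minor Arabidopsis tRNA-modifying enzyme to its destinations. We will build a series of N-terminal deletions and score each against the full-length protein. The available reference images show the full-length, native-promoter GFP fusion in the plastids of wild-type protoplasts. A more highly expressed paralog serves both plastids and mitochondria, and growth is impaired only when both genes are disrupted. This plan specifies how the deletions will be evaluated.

The reference localization will be established first, because every deletion score depends on it. An abundant, redundant paralog can leave a minor protein undetectable in one organelle even under sensitive imaging. Using the present images, we could therefore score a deletion that abolishes mitochondrial targeting as harmless.

The primary comparison will be the full-length, native-promoter fusion transfected in parallel into wild type and a verified, healthy knockout of the paralog. The double mutant will be excluded because its growth defect complicates interpretation. A secondary test will use a UBIQUITIN10-driven fusion in wild type to assess whether abundance limits detection.

The tagged paralog will serve as the mitochondrial positive control. Thresholds will come from cells of each genotype carrying only mitochondrial dye. Images will be collected roughly 24 hours after transfection, with settings held constant across genotypes and exposure chosen for mitochondria. Overlap will be assessed in individual optical sections to avoid projection artifacts. The outcome will be the fraction of positive cells per preparation.

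If both tests show mitochondrial signal, the reference will include both organelles, and the deletions will be scored for each in the knockout background. Signal confined to overexpression will be treated as possible mistargeting. If neither test shows signal and the positive control works, we will score plastid targeting and report mitochondria as not detected. Dim stable lines will not count as evidence of absence.

We will measure the enzyme's transcript in both genotypes to identify compensatory induction, and will consult wild-type organelle proteomics for independent support. Because the rationale rests on qualitative evidence from one gene pair, any difference between genotypes will be checked by restoring the paralog.

Each targeting region will be reported with the promoter and background used. We will draw no conclusion about the size of the wild-type mitochondrial pool or about how the paralog affects detection.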